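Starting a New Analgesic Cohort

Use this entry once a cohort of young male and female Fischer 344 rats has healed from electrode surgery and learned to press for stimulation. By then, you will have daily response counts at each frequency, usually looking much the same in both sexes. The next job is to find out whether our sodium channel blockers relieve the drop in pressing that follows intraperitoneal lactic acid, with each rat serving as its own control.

1. Record a reference baseline for every rat. Fit sigmoids for maximal rate (Rmax) and the frequency at half maximum (EF50), and wait until both remain within 15% of their means over five sessions. You will judge recovery against these values.

2. Try ascending acid concentrations at 1 ml/kg in a few animals of each sex. This step matters most, because females can need just a third as much despite equal baselines. Anticipate substantial depression around 1.8% in females and 5.4% in males. Other groups have had mixed results, so confirm this in our animals.

3. Do not give females 5.4%. One injection can wipe out nearly all pressing, and two weeks may not bring recovery. The evidence is slight and the cause unknown, but the risk is lasting harm and unusable later sessions.

4. Score each session as Rmax before minus after, and log EF50 after minus before. Positive scores indicate depression. Read both, since females can lose Rmax with no change in EF50.

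5. Select one concentration per sex so that Rmax falls partially and by a similar amount. Giving everyone 1.8% would challenge males only mildly and could make a weak compound seem to work only in them. Matched behavior does not prove equal pain or inflammation.

6. Hold each rat out of testing until it regains its reference baseline. An animal that starts the day depressed can show a deceptively small change after injection.

7. Counterbalance treatment order, and include subcutaneous ketoprofen at 3 mg/kg, given 30 minutes ahead of acid. It should chiefly rescue Rmax, showing that the depression is treatable.

8. Keep the sexes apart in the analysis and quote the acid strength with every result, because concentration now varies with sex and affects apparent efficacy. To study acid sensitivity itself, use identical concentrations that both sexes tolerate.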